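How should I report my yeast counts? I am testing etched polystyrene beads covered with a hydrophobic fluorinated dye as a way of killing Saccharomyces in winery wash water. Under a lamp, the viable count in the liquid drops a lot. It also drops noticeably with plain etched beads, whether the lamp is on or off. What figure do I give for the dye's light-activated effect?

Best answer: Run coated beads in the dark first. Such coatings can nearly abolish cell loss to rough plastic, so subtracting the plain-bead loss may understate your kill. Using matched triplicates and L = log10(initial / final), calculate [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. If the coated dark loss is negligible and the plain runs agree, claim essentially the whole drop. The evidence is slim and bacterial, so yeast may still stick. If they do, recover and plate attached cells too, and compare total survivors.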